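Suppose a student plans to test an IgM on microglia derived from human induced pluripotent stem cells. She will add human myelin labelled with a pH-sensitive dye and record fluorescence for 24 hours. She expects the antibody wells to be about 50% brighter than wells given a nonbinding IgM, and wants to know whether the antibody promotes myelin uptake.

Question 1. Would the expected difference establish increased uptake?

No. It could come from a brighter test group, a dimmer control group or both. One control product, ChromPure Human IgM, lowers the 24-hour pHrodo signal from rat myelin in BV-2 cells and primary rat microglia in low serum. Her human cultures may behave differently, but that is a reason to check her control.

Question 2. How should she check it?

Every plate should carry vehicle wells with cells and myelin, alongside both IgMs at equal doses in matching buffer. From background-subtracted signals, she should calculate test/vehicle, test/control and control/vehicle within each of at least three independent experiments, then derive confidence intervals from the logarithms. A control/vehicle interval below 1 reveals suppression, whereas a ratio near 1 means her original comparison was about right.

Question 3. What would justify her claim?

Stimulation needs a test/vehicle interval above 1, and specificity additionally needs a test/control interval above 1. She should report all three ratios and say the antibody promotes uptake only if it exceeds vehicle.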